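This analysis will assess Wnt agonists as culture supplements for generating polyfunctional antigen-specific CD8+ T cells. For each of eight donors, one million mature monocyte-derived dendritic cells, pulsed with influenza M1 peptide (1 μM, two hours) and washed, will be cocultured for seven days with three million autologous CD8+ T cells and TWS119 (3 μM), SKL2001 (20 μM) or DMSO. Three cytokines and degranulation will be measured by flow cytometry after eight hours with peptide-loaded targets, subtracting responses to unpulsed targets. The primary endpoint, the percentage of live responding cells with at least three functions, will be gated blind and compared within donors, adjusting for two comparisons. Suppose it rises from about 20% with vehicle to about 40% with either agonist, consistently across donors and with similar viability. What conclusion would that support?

Both cell types spend the week in the drug, so the agonists could act partly by changing dendritic cell costimulation or cytokine output. The dendritic cells are already mature and loaded, which limits that route without removing it. Even if it explained the entire effect, though, your question is whether the compounds work as supplements in this coculture, and a benefit delivered through dendritic cells would still count. It would matter only for a claim of direct action on T cells.

The other consideration is that your endpoint is a proportion. Wnt agonists can restrain expansion, and similar viability does not imply similar cell numbers. If the number of responding cells halved, the rise from 20% to 40% would leave the polyfunctional yield unchanged. That much slowing is plausible over seven days, so count the recovered cells before making a claim about yield. It would not undo the improvement in the composition of the responding population.

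Your result would support the conclusion that either supplement roughly doubles the polyfunctional share of M1-responsive CD8+ T cells under these culture conditions, a gain of about 20 percentage points. Agreement between two compounds that stabilize β-catenin by different means makes Wnt signalling the likely route. Since M1 responses in adults are mainly recall responses, I would describe this as improved functional quality of cultured antigen-specific memory cells, which is a sound basis for developing the agonists as supplements.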